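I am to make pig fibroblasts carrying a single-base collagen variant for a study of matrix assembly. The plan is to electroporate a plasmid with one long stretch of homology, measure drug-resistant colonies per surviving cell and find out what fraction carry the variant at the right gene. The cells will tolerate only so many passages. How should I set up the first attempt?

My habit would be to linearize the vector, but that can waste cells. For HPRT targeting in electroporated HT1080 cells, it brings colony yield down to about a third of what circular donor plus I-SceI plasmid provides, with targeted clones scarce or missing. That is one gene in a human tumor line, so for pig collagen I can take it only as a guide to where to begin.

I will put an I-SceI site in the homology about 1 kb from the variant. The useful range in HT1080 is roughly 0.5 to 1.2 kb, because changes near the cut tend to be lost. Each 0.8 mL cuvette will get 10 micrograms of circular vector and 13 micrograms of a plasmid making nuclear-localized I-SceI.

I cannot bank on the HT1080 frequency of about one in a thousand colonies. I will therefore test early pools by junction PCR to see whether targeting is happening, then verify both junctions and sequence the variant in individual clones. My earliest-passage cells will go to this two-plasmid electroporation.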